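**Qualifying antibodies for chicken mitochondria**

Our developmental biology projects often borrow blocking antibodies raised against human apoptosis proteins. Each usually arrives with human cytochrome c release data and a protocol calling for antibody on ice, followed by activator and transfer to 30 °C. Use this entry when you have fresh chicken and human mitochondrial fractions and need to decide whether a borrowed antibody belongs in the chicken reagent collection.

1. Give both species' fractions 0.1 mg/mL antibody and split them, so that temperature is the only variable.
2. Hold half on ice and half at **30 °C for 30 minutes before activation**. A slowly binding ortholog can remain unbound when cold, even while the human control works.
3. Reserve warmed, activator-free controls with and without antibody, because heat itself can trigger release.
4. Only now add activator and assay. Binding that comes later cannot reverse release.
5. Judge reactivity from the warmed samples and record the conditions, since an ice-only negative settles nothing.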